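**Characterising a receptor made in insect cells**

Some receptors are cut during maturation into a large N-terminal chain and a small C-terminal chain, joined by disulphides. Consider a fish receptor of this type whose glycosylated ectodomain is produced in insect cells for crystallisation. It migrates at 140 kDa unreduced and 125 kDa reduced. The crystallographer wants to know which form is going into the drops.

Even a downward shift of the expected size does not prove that a chain has left. Soluble, truncated α2δ-1 from HEK293 cells, for example, can appear some 20 kDa smaller on reduction although mostly uncleaved. Whether this receptor behaves similarly needs its own test.

Calculate the small chain's mass, then blot reduced and unreduced protein for the C-terminus. Weigh both samples by mass spectrometry, comparing them with each other because glycans add to the sequence mass. After complete reduction, a cleaved main species loses the C-terminal signal and the predicted mass. An uncleaved one keeps both.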